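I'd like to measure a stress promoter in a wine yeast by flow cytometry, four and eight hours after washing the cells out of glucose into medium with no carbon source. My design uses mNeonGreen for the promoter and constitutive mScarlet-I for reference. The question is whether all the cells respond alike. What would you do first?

Test the colours first. In BY4741, this treatment leaves constitutive mNeonGreen dim and patchy while mScarlet-I lasts, so the ratio can mimic a mixed response. Your strain needs its own check.

Shift three cultures expressing both proteins from matching constitutive promoters, with identically washed glucose controls. Measure beforehand and at both time points. If green/red remains one narrow, unmoved peak, keep your design. If red stops following size, trust neither readout. If only green deteriorates, take the working alternative, whose accuracy against the ratio is untested: make mScarlet-I the reporter, revalidate it with a known stress, and divide each cell's red height by forward-scatter height.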